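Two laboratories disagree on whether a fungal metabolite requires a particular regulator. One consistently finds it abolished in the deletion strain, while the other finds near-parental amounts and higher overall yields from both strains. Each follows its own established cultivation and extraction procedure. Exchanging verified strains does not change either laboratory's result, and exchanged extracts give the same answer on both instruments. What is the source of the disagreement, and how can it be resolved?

The likeliest source is cultivation, with the regulator required under one laboratory's conditions and bypassed under the other's. Compare the media first, since the higher yields suggest a richer one, which can mask a regulator's role. Aspergillus niger, for example, needs LaeA to make atromentin on Czapek yeast autolysate (CYA) agar but not on the richer yeast extract sucrose (YES) agar. The mechanism is unknown, and your fungus may behave differently.

The exchanges have ruled out strains and instruments, leaving growth and extraction. Extraction is less likely because it should affect the same compound similarly in both strains, although poor recovery could push a reduced level below detection, or a saturated extraction could hide a real difference.

To settle it, have each laboratory grow parent and mutant under both cultivation protocols, in triplicate, then split every culture between the two extraction methods. Add an internal standard before extraction, normalize to biomass and analyze everything on one instrument. For a quicker first look, exchange frozen whole cultures.

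If the result follows cultivation, swap one factor at a time, starting with medium composition and harvest time, then pH, aeration, light and temperature. If richness is responsible, the mutant should lose the compound on the leaner medium in both laboratories while the parent still makes it. Include a time course, since a delayed mutant can look abolished early and normal later. Exchange actual ingredients too, because yeast extracts, peptones and water differ. Measuring the core biosynthetic transcript will show whether the pathway really switches on without the regulator.

If it follows extraction, compare spike recoveries, repeat the extraction on the residue, and check whether each method captures both mycelium and medium.

Both observations may well be correct, in which case the requirement should be reported as conditional, ideally with a complemented strain tested under both conditions.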